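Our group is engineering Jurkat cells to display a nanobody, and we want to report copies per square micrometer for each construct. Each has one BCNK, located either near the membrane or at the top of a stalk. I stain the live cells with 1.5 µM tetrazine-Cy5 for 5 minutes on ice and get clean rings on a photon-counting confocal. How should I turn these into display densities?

Most people would increase dye or time until the signal levels off, then call that 100%. On living cells, the leveling can simply mark the end of a 1-2 minute burst, with only about a fifth of sites reacted. Further labeling is slow, warming barely helps, and exceeding roughly 1.6 µM may injure cells. Sites near the membrane also tend to react less, which could distort your ranking.

Keep your stain and add an independent count.

1. Give every construct an intracellular eGFP tag.
2. Incubate tetrazine-Cy5 for 30 minutes with a 500-fold excess of BCNK to make an unquenched standard.
3. Run fluorescence correlation spectroscopy on this standard and soluble eGFP with your acquisition settings. Brightness B is count rate over particle number.
4. For 15-40 cells per construct, calculate N = mean counts / (pixel dwell time × B) within a shared equatorial membrane mask.
5. Take R = N(eGFP)/0.8. Efficiency is N(Cy5)/R, and density is R/(πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

Experience elsewhere is inconsistent, and Cy5 on Jurkat cells may behave differently, so determine efficiency for each site yourself.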